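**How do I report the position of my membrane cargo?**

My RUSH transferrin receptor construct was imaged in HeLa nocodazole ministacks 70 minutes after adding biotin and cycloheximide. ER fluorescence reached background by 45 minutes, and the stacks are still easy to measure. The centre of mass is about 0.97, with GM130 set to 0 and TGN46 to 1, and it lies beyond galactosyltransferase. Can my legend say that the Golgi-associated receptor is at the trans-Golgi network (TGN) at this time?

**Best answer**

Average the stack positions within each cell as usual, and report that the receptor coincides with TGN46 at 70 minutes. Give the variation between cells and independent experiments, and plot galactosyltransferase alongside it.

The time to distrust this measurement is while cargo is still leaving the ER, often around 25–40 minutes. A centre of mass weights every pool by its share of the signal. New arrivals on the cis side can therefore drag a mostly TGN population back to an apparent trans-Golgi position, which people may mistake for bypass. That situation calls for a longer chase, immunogold labelling and a furin cleavage test.

Your ER was empty 25 minutes before imaging, so that supply has ended. You don't need those extra experiments for this legend. Just keep the claim to location, since the images do not show where carriers bud.

Reports from different labs are mixed on late TGN overlap, so confirm it in your individual stack profiles and don't assume your next cargo will match.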